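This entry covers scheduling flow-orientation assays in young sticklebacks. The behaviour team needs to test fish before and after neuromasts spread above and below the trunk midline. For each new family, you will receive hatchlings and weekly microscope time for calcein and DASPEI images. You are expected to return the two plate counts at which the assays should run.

1. Track plates in one cohort with weekly calcein alone, because this dye tolerates repetition.
2. Map neuromasts in fresh siblings each week, giving calcein and then DASPEI one or two days later.
3. Retire those siblings after imaging. Further DASPEI reportedly labels unreliably, which could hide early spreading and make you schedule both assays late.
4. Choose plate counts bracketing the spread, because length predicts plate onset imperfectly.
5. Before relaxing step 3, compare restained and first-stained siblings at matching stages throughout the schedule, because the evidence is slight and differs among labs.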